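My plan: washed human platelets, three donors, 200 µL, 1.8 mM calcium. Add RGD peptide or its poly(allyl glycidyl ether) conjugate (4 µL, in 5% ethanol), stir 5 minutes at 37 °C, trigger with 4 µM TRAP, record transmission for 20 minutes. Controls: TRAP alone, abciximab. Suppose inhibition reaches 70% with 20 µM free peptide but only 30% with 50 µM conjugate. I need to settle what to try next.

TRAP activates platelets through PAR1, opening integrin αIIbβ3 so that fibrinogen, released from granules in a washed preparation, can bridge them. RGD competes for that integrin. A polymer improves on the free peptide only if its RGD groups are accessible and suitably spaced.

Could the ethanol be supplying some of the inhibition? Adding 4 µL of 5% to 200 µL gives about 0.1%, or roughly 17 mM, which is too little to damage platelets or appreciably blunt TRAP aggregation. Both compounds also bring the same amount, so it cannot explain the gap between them.

The conjugate is therefore the weaker inhibitor, giving less than half the effect at 2.5 times the concentration. If 50 µM refers to chains carrying several peptides each, the loss per RGD is greater still. The likeliest reasons are that the backbone shields the peptide or that the attachment interferes with binding.

Next I will run concentration series of both, expressed per RGD, at roughly 1 to 300 µM as solubility allows, keeping the addition at 4 µL and normalizing to each donor's TRAP response. Abciximab will define full blockade. I expect an IC50 below 20 µM for the peptide and above 50 µM for the conjugate. With that baseline, the first redesign will be a longer hydrophilic spacer, such as PEG, between backbone and RGD, followed by varying the peptide loading per chain.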